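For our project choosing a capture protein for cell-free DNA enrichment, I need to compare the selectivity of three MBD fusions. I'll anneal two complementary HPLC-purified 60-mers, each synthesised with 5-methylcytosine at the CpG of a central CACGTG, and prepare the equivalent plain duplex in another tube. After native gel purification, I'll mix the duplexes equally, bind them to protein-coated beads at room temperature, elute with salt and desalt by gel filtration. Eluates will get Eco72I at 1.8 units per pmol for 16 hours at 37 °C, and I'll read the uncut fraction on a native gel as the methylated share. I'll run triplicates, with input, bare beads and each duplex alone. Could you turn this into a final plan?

Your readout counts anything uncut as methylated, so it depends on plain duplex being digested to completion. Strand exchange could create resistant hemimethylated molecules, but separately annealed 60-mers stay far below their melting temperature throughout, making that very unlikely. Gel purification removes uncuttable single strands, gel filtration removes inhibitory salt, and the roughly 30 bp products will separate easily from 60 bp.

The enzyme supply is closer than an overnight digest suggests. Assuming a unit defined on lambda DNA, with three sites per genome, one unit cuts about 0.1 pmol of sites per hour. Your dose therefore offers about 2.9 pmol of cutting per pmol of duplex if activity lasts all sixteen hours. That is a modest margin, but only half your input is cleavable, and enriched eluates will contain less. I expect it to suffice, and your plain duplex alone is a demanding test that would expose a shortfall. The methylated duplex alone will likewise reveal unwanted cutting.

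Resolution becomes limiting if all three proteins are very selective. Tenfold enrichment gives 91% uncut, fiftyfold gives 98% and a hundredfold gives 99%. A gel should distinguish the first two, but probably not the last two.

Go ahead as designed. Anneal and purify the duplexes, make one equimolar mixture, and bind it in triplicate to beads carrying equal molar amounts of each fusion, alongside your listed controls. Elute, desalt and digest at 1.8 units per pmol for sixteen hours at 37 °C, then quantify the native gel. Read the samples once the plain control is essentially fully cut, the methylated control is intact and bare beads show negligible recovery. Rank the fusions by the uncut-to-cut ratio in each eluate divided by that in the input, reporting a lower bound wherever the cut band is too faint to measure.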